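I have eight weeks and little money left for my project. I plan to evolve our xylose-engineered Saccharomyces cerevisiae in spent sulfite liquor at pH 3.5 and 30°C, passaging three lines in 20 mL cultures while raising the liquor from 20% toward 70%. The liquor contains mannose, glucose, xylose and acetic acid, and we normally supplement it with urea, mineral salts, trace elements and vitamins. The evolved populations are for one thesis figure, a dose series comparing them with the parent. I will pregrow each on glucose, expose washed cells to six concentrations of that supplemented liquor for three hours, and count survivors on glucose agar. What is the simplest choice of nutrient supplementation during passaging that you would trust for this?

What does the supplement have to do? It must support enough growth over eight weeks that the liquor's toxicity, rather than a nutrient shortage, decides which cells take over. The usual mixture is the obvious candidate.

Could I save money by letting the liquor supply the nutrients? I wouldn't trust that. Spent sulfite liquor is generally poor in usable nitrogen and phosphate, and its vitamin content is unreliable. Reserves carried in with the inoculum could hide a deficiency for a passage or two, then stall the lines. With three 20 mL cultures, the saving would be tiny.

Could full supplementation let the cells become dependent on added vitamins? It could, but where would they ever go without them? The challenge uses the same supplemented liquor, and ordinary glucose growth media and agar supply vitamins. Dependence would matter in unsupplemented industrial liquor, about which this figure makes no claim.

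Would urea weaken selection by raising the pH? At pH 3.5, acetic acid is mostly in the undissociated form that enters cells, so a large rise would matter. However, this yeast breaks urea down internally, and its assimilation is roughly proton neutral. Switching to ammonium sulfate would be more likely to shift the pH, by acidifying the culture.

Might I merely select cells that use the nutrients or xylose faster? That may happen early, but raising the liquor increases the inhibitor load, and withholding nutrients would only add a competing selection. Nor should leftover supplements flatter the evolved lines, since they and the parent are all pregrown on glucose and washed before exposure.

So what would I use? I would keep your normal urea, mineral salts, trace elements and vitamins, at the same final concentrations from 20% to 70% liquor. I am confident that this suits the figure. I expect better survival than the parent at the harsher doses, though I am only moderately sure that all three lines will show it within eight weeks.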